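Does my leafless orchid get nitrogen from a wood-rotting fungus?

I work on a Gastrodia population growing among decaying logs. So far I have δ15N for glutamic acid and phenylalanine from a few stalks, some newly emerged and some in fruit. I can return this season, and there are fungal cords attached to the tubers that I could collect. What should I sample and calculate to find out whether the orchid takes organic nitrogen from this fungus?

Compare each amino acid separately with neighbouring green plants and with the fungus. This matters most because phenylalanine (Phe) does not keep its source's δ15N in fungus-fed plants, as it does in animals. Expect it to sit some 10–20‰ above the fungus, with glutamic acid (Glu) almost unchanged. The fungus has already raised Glu, so the two rises cancel in the usual trophic position, TP = (Glu − Phe + 8.4)/7.6 + 1. Your orchid could score 1 or less while living on fungal nitrogen.

1. Mark replicate plots of about 2 × 2 m, each containing the orchid and several autotrophs.
2. Take young, fungus-free shoots at one stage. Keep your fruiting stalks apart, since lignified tissue may read a few per mil higher.
3. Collect and clean the cords. Their TP should be roughly 2–3. Heavily colonised underground tissue is a rough substitute. Failing that, estimate fungal Glu as autotroph Glu + 6.5‰ and fungal Phe as autotroph Phe − 0.7‰, which adds no independent evidence.
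4. Calculate ε = δ15N(orchid) − mean δ15N(plot autotrophs), once for Glu and once for Phe.
5. Calculate orchid minus fungus for each.
6. See whether bulk δ13C, δ15N and nitrogen concentration agree with your interpretation.

You have support for uptake when both ε values stand clearly above the variation among references and Phe exceeds the fungus by more than Glu does. With a decomposer partner, ε values around 10‰ are a guide, not a threshold, and εPhe may be the smaller one. Values near zero offer no support, although inorganic uptake can dilute a real signal.

The expected fungal offsets rest on very little material, which makes your cords worth measuring. Comparing stalks with leaves adds uncertainty. Proving transfer takes tracers, and these values reveal neither carbon supply nor degree of dependence.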